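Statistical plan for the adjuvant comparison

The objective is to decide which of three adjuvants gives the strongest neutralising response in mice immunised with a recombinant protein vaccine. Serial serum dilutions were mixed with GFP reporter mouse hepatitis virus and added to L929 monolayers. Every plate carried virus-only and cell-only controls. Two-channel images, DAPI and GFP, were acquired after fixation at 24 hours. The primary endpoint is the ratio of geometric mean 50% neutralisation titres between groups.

A nucleus will count as infected if it lies within a GFP region or a syncytium defined without reference to GFP. At this endpoint, dying fused cells can remain attached after their fluorescence has gone. Omitting them would probably depress the virus-only reference most and so understate titres.

Syncytia will be defined by merging near-touching DAPI nuclei and applying a minimum cluster size. Settings must recover manually outlined examples, dark ones included, while leaving density-matched cell-only wells almost empty. GFP area, nuclear count, and syncytium number and area will also be tabulated separately per imaged area.

From the infected fraction, neutralisation will be calculated as 100 × (virus-only − sample) / (virus-only − cell-only), using each plate's control means. The fitted 50% crossing gives the titre, and groups will be compared on log titres.

How far GFP loss shifts titres is unknown, so the proportion of nonfluorescent syncytia will be reported by dilution. Wells with depleted nuclei will be flagged, because detached cells escape both measurements.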